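A bacterial geneticist naturally assumes that standard minimal agar holds enough ammonium. For normal *Bacillus subtilis*, it does. Delete the usual assimilation route, though, and mutants using a substitute may appear only with several times more, probably because the substitute is less efficient.

A neuroanatomist may equally trust a familiar dilution of the vector that switches on fluorescent labelling. But what works in hippocampus can leave Purkinje cells unlit, probably because their switch needs more copies. Both recipes were written for easy responders, and both hide a real capacity.

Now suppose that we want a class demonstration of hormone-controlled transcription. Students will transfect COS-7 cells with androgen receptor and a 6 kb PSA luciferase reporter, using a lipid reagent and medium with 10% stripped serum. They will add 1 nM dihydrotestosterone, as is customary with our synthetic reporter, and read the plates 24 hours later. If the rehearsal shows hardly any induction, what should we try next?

Notice that we have changed the responder and kept the recipe, so we may be beneath its threshold. Read hormone for ammonium or vector, and PSA for the hungrier pathway or neuron. We could end up throwing out perfectly good plasmids.

The hormone requirement depends on the promoter, however tightly the receptor binds. PSA can give almost nothing at 1 nM and roughly twentyfold induction at 10 nM. Experience varies among laboratories, so test it. Run vehicle, 1 and 10 nM on PSA and on a tandem hormone response element reporter. If the tandem responds at 1 nM and PSA only at 10, the promoter is the probable explanation, and the class should use 10 nM.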